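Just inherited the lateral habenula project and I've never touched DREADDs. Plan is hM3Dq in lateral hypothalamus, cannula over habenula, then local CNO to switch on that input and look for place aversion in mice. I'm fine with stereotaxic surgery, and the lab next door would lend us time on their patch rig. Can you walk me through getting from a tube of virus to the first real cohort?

Start with a pilot, because although hM3Dq excites cell bodies, at terminals it can reduce evoked release and weaken the input you meant to switch on. This may not hold at every synapse, so measure the direction at yours. If available, use Vglut2-Cre mice with AAV-hSyn-DIO-hM3Dq-mCherry, since the glutamatergic input is the established aversive one. Aliquot the virus once and store it at -80°C.

For the pilot, mix in Cre-dependent ChR2 and inject four to six mice with 150 to 250 nL per side at a few times 10^12 vg/mL, starting near AP -1.3, ML ±1.0, DV -5.1 mm from bregma. Prepare ChR2-only controls too. After six weeks, check habenular fibers with anti-mCherry staining. Patch habenular neurons at -70 mV in picrotoxin, with the hypothalamus trimmed away. Record submaximal light-evoked EPSCs for five stable minutes, then add 5 to 10 µM CNO. Proceed only if they grow relative to controls. Spontaneous EPSC frequency alone won't do, since it mixes inputs and needn't track evoked release.

Meanwhile, practice placements with dye near AP -1.6, ML ±0.45, DV -2.7, ending guides 0.5 to 1 mm above that. The third ventricle is close, so infuse only about 100 nL over two minutes. Published CNO concentrations span roughly 3 µM to 1 mM, so pilot upward using the water-soluble salt.

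For the cohort, allow about 12 hM3Dq and 12 mCherry mice, plus extras for misses. Habituate them to infusion handling, pretest, run three 30-minute pairings each of CNO and vehicle on alternating days with chambers counterbalanced, then test drug-free. Verify placements blind.

If the pilot EPSCs shrink or don't change, use retrograde Cre in wild-type habenula with systemic CNO, accepting collateral activation, or switch to ChR2 and real-time place avoidance. Either needs its own validation.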